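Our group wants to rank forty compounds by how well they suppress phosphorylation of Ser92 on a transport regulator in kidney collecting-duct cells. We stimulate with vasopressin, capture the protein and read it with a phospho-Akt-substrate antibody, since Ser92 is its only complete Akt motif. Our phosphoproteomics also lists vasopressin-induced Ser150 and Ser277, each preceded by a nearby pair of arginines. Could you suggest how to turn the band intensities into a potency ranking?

Establish what the band measures before fitting any curves. This antibody can detect basic sites without the −5 arginine, so Ser150 and Ser277 may contribute. A compound that eliminated only Ser92 phosphorylation could then look weak, while one acting on the other sites could look like a hit.

Express wild type, each single alanine mutant, the pairs and the triple, with and without vasopressin. Normalize phospho-signal to captured protein, then divide each mutant's vasopressin-induced increase by the wild-type increase. Expect S92A to retain signal and combined substitutions to be needed to reach background. That expectation has a small evidence base, and only your measurements can supply the proportions. Check that the combined mutant is functional, and revisit gaps in peptide coverage if it still responds.

If other sites contribute, screen with a phospho-Ser92 antibody whose signal disappears in S92A. Normalize to total protein, set unstimulated cells to 0% and vasopressin plus vehicle to 100%, and fit dose-response curves. Rank by IC50, reporting maximal inhibition alongside it.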